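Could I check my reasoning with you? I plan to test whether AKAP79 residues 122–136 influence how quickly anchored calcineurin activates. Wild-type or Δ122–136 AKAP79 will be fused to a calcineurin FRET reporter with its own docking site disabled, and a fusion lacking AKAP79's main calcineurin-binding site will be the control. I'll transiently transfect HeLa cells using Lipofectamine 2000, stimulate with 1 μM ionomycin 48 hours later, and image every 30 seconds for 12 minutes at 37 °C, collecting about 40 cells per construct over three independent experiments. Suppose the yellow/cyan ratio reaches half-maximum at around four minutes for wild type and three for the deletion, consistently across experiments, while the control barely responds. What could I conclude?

With the reporter's own docking site disabled and the control barely responding, the signal should come mostly from calcineurin held by the fused AKAP79, which is the pool you want. My one question is whether a one-minute difference is resolvable in transiently transfected cells. It spans only two frames, but the rise takes several minutes, so each half-time can be interpolated to better than a frame. Expression and calcium entry will vary between cells, but the fusion fixes the ratio of anchor to reporter, and both constructs get the same stimulus. Even if cells scatter by roughly a minute, 40 per construct would put the standard error of the difference at around 15 seconds, and seeing the shift in all three experiments argues against a quirk of one dish or day.

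So your reasoning holds. You could conclude that residues 122–136 restrain the onset of anchored calcineurin activity, as read by this reporter. They aren't required for the response, and removing them shortens the time to half-maximum by about a quarter.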